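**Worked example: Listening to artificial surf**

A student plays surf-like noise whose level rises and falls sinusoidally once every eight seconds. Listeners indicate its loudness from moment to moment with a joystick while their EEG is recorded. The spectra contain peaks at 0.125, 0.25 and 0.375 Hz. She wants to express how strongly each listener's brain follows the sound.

Convention would add all three peaks, but that risks counting the rating task as hearing. Continuous rating can create harmonics while changing the fundamental very little.

First use median-based filtering to remove brief responses to each swell, which can counterfeit a slow rhythm. Then take mean log power at 0.125 Hz alone, minus the average of its two neighboring bins. With sound, nothing reliable may remain, and that should be reported. Count harmonics only from runs without rating, and only if they persist there. Because the evidence is limited, use those runs to verify the fundamental too.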